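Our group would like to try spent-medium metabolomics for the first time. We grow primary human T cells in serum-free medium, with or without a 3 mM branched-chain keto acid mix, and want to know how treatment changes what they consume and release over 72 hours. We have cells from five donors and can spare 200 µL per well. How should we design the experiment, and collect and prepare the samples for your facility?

Use a paired design, with treated and control cells from every donor in triplicate wells. Your five donors are the biological replicates. Keep activation, cytokines and medium lot identical, and match the control for pH and sodium. Around 0.5 million cells/mL is a reasonable start for activated cells, while resting cells need several times more to change the medium measurably.

Save both media at time zero, and incubate three cell-free wells of each alongside the cultures to correct for evaporation and spontaneous breakdown. Fill the outer wells with PBS and avoid feeding. Record viable counts at the start and end, ideally daily in parallel wells, since altered growth can masquerade as altered metabolism.

At 72 hours, spin the 200 µL at 300 g for five minutes at 4°C. Respin the supernatant at 2,000 g, freeze two 60 µL aliquots at -80°C, and send them on dry ice with a sample list, medium details and some keto acid stock. Leave them unextracted unless agreed otherwise, since keto acids may need derivatization.

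Request targeted measurement of glucose, lactate, pyruvate, amino acids and all three branched-chain keto acids, adding untargeted profiling if you want unexpected products. Subtract the matching cell-free values, divide by integrated viable cell hours, and compare within donors. If cells allow, pilot one donor at 24, 48 and 72 hours to check that nothing important runs out. Have riboflavin measured in the time-zero and cell-free samples too, kept dark, since these keto acids may degrade it in your medium and a shortage could pass for a treatment effect. If it drops, try adding the mix just before use or restoring the riboflavin, then recheck.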